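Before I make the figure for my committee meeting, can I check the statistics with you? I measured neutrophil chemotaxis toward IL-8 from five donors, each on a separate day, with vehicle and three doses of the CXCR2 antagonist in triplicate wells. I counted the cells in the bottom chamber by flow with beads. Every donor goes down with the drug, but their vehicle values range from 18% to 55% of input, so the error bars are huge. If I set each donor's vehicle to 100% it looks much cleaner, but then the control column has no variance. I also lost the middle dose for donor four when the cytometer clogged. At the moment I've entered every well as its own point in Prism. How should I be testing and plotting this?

Your n is five donors, so average each triplicate first. Treating wells as independent points overstates your evidence.

I'd analyse the log of percent input, which suits a proportional drug effect across different baselines. In Prism, use a Column table with one row per donor and four treatment columns. Choose repeated-measures one-way analysis using a mixed-effects model with the Geisser-Greenhouse correction, then Dunnett's test against vehicle. This accounts for donor baselines and keeps donor four, whose missing value you simply leave blank. If the drug removes a similar number of percentage points in everyone, skip the log.

For the figure, plot percent input against dose, with one colour and connecting line per donor and a gap at the missing point. That shows the consistent drop your error bars are hiding. Percent of vehicle makes a good second panel, with vehicle as a dashed line at 100%, but don't put that zero-variance column into an ANOVA.

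Report each dose's effect with its 95% confidence interval and adjusted p value. Back-transforming the log differences gives ratios to vehicle, so 0.4 means 60% inhibition. In the legend, state that points are triplicate means from five donors, with four at the middle dose because of a clog.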